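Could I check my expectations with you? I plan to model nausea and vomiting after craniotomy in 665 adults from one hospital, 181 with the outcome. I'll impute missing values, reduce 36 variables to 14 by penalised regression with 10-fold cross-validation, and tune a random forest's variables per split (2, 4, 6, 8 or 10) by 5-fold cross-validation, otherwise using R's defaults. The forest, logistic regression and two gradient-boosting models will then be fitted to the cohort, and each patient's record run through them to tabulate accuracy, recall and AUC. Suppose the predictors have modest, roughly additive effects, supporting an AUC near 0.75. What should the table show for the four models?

By default, R's random forest grows classification trees until their leaves are essentially pure, and each patient lands in about 63% of the bootstrap samples. Run a training record back through, and roughly 63% of the trees already know its outcome. Cases will therefore score above about 0.63 and non-cases below about 0.37, even with weak predictors. Could your cross-validation prevent that? It only chooses the variables and how many to try per split, and all five settings still memorise the records.

So the forest should show accuracy, recall and AUC at or very near 1.00. Logistic regression should give roughly 0.76–0.78 for AUC, accuracy slightly above the 73% obtained by calling everyone negative, and recall around 30–40% at a 0.5 threshold. The boosting models will probably fall between them, approaching 1.00 with deep trees or many rounds.

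That ranking reflects memorisation. Repeat imputation, selection and tuning inside an outer cross-validation, and expect AUCs of roughly 0.70–0.75 for all four, with logistic regression probably as good as any.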